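Have you noticed how little it proves to know that a cell contains something? Macrophages can make abundant CALHM6, a membrane channel, yet the calcium withdrawal that opens its relative releases no detectable ATP through it. The channel is probably held indoors until the cell is activated.

Guide RNAs for Cas13, which attacks chosen RNAs, can disappoint too. The usual promoter leaves them mostly in the nucleus, away from cytoplasmic targets, while the same guides work better when exported. Each time, a capable part seems to be stranded away from its job. That brings me to your plan.

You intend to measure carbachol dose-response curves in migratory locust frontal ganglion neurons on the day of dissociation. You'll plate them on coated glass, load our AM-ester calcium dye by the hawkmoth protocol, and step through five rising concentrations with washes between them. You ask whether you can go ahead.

Your loading step supplies dye, but nothing shows that it stays in the cytosol, which it needs just as the channel needs the surface and the guides the cytoplasm. Other cultured locust neurons rapidly stow several common AM dyes in compartments and expel them. I suspect yours will too. Your highest doses would then meet the least dye, flattening the curve into a false plateau.

So run a pilot first. Rather than rerouting the molecule, as one does with guides, choose another. Load Cal-520 AM at 8 µM in HEPES-buffered L15 for 90 minutes at 30 °C, with our usual dye in parallel dishes. It works in older antennal lobe cultures, but needs verifying in yours. Give 5 µM calcimycin, a calcium ionophore, early to some dishes and late to others, and proceed with a dye that stays diffuse and answers strongly both times.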